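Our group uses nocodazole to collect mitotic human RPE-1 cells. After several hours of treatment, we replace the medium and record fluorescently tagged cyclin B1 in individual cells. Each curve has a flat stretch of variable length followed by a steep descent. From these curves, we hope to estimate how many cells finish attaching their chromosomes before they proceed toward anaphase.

The customary estimate counts every steep descent as completed attachment, which confuses APC/C activity with one of its causes. Write D for degradation and M for Mad2 remaining at kinetochores when it starts. Then:

P(D) = P(D and M) + P(D and not M).

Only the last term represents checkpoint satisfaction. Rearranging gives:

P(satisfied exit) = P(D) × [1 − P(M given D)].

Cyclin imaging measures P(D), so the customary estimate silently sets the bracket to one. Fresh medium does not guarantee that. In budding yeast released from a long nocodazole block, the bracket can fall below one half. The likely explanation is that the last few unattached kinetochores restrain APC/C too weakly to prevent slippage. That proportion has not been established for mammalian cells, so you must measure yours.

Image tagged Mad2 and cyclin B1 together. Locate the start of each sustained, steep descent, and score kinetochore Mad2 in that frame against a threshold calibrated on cells lacking kinetochore foci. Insert the positive fraction as P(M given D). Check nearby thresholds, and follow chromosome segregation as independent evidence.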